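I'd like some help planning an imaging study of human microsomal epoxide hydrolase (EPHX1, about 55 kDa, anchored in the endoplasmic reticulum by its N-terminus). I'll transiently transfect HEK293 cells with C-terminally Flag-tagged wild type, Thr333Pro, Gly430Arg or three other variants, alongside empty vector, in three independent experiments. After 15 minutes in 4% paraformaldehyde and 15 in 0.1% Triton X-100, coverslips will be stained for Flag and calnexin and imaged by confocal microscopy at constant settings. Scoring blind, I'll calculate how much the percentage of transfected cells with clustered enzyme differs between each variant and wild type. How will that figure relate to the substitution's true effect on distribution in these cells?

My first thought is the tag, since Flag is charged and could conceivably disturb folding or targeting. But it is only eight residues long, has little tendency to self-associate, and sits at the opposite end from the membrane anchor. Wild type carries it too, so any general effect goes into the baseline. To create a false difference, it would have to interact specifically with a substitution. I can't exclude that, but I see no reason to expect it, and a reticular wild-type pattern overlapping calnexin would show the tag is tolerated.

Next I consider the fixative, detergent and antibodies. Triton extracts membranes and antibodies can patch mobile proteins, but both arrive after 15 minutes in 4% paraformaldehyde, which should hold the enzyme in place. All constructs get the same mild treatment, and calnexin would reveal any general disruption of the reticulum. I wouldn't expect these steps to manufacture variant-specific clusters.

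Then there is transfection itself, because heavy expression can crowd the reticulum and promote clumping. That could raise clustering in the brightest cells, but wild type faces the same load. It would mislead only if expression differed substantially between constructs, which I can check by comparing cells of similar total Flag intensity in unsaturated images.

I therefore expect the variant-minus-wild-type difference to be a fair estimate of each substitution's effect on distribution in these transfected HEK293 cells, with no substantial built-in bias in either direction. I'd proceed as planned, remembering that the percentage applies to this expression level and needn't match that in patient tissue.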